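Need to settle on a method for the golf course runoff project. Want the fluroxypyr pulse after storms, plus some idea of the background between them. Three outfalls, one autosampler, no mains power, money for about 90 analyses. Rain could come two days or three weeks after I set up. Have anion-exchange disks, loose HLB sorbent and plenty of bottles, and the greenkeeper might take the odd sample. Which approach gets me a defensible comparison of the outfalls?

I'd put anion-exchange disks at all three outfalls for the comparison, and use the autosampler at one to describe the pulse. The disks will be sampling whenever the rain comes, whereas rotating the autosampler would confound outfalls with storms. Fluroxypyr is anionic in drainage water, so the disks suit it.

1. Deploy duplicate disks behind polyethersulfone membranes for six consecutive weeks, starting before spraying and changing them weekly (36 analyses). Bare disks can start to break up after about a week in fast flow. Don't postpone a change while waiting for rain, as fluroxypyr uptake can begin levelling off around then even with a membrane. Change them early after a storm to separate wet and dry periods. Keep them submerged in similar flow, using overflowing tubs if the pipes run dry.
2. Run the autosampler at the outfall draining the most treated turf, with a 12 V battery, solar panel and level trigger. Start with half-hourly samples for four hours, then two-hourly. Pool these into eight samples for each of two storms, keeping the finest resolution on the rise (16 analyses).
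3. Take dry-weather grabs at each outfall on four visits for background (12 analyses).
4. Ask the greenkeeper to sample all three outfalls during both storms, noting times and refrigerating the bottles (6 analyses).
5. Allow 12 analyses for blanks and spiked recoveries, leaving eight for late rain.

Compare mass collected per disk per day over matching periods. Converting that to concentration needs a sampling rate, ideally checked in site water, and gives an average rather than a peak. Record conductivity and nitrate, since competing anions can reduce uptake and bias the ranking. To compare loads, you'll also need discharge, for example from a V-notch weir and level logger at each outfall.

If the outfalls only flow during storms, use self-sealing rising-stage bottles at two or three heights instead, collected within a day, although they miss the recession. Keep the HLB for extracting acidified water samples.

Get the spray dates and treated areas before setting up, because the first runoff after application usually carries the most.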